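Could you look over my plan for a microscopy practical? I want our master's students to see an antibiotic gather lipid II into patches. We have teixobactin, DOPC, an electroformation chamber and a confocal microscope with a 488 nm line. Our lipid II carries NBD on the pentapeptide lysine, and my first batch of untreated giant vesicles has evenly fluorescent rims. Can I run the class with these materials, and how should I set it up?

Yes, use the probe you have. A dye on the lysine can hide clustering when a ligand engages the pentapeptide stem. For such a ligand, or one whose contacts in membranes are unknown, you would move the dye to the far end of the lipid tail. Your ligand is teixobactin, which binds the pyrophosphate and sugar region in membranes and leaves the stem free, so the lysine label is suitable.

1. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose.
2. Coat the slides with BSA and add teixobactin in 300 mM glucose. Prepare a control well with the same solvent but no antibiotic.
3. Add the vesicles and let them settle.
4. Excite at 488 nm, keeping the settings identical between wells.
5. Have the students look for bright patches that are absent from the control.

Ask them to describe any patches as a redistribution of lipid II. These images alone cannot show that teixobactin itself oligomerises or explain how it kills bacteria.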